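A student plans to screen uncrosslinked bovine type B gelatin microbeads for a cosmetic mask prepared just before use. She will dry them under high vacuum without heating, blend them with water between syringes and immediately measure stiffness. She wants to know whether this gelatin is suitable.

Would a soft gel rule it out? No. High vacuum slows wetting severalfold in uncrosslinked porcine type A beads, delaying gelation, so her bovine beads need checking.

How should she check? She should air-dry half a batch for 24 hours at 25 °C and about 25% relative humidity, vacuum-dry the remainder, and compare droplet absorption, then stiffness with and without an hour's soak.

Suppose the vacuum-dried half lags, but the soaked halves match. What follows? Slow hydration caused the lag, so she should air-dry the beads for her mask.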